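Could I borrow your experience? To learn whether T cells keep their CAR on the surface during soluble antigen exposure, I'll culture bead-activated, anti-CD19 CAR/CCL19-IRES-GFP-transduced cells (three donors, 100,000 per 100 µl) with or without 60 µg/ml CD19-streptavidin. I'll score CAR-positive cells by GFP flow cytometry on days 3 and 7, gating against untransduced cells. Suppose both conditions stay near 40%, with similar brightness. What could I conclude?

You could conclude that transduced cells persist at about the same proportion, with similar reporter expression, but you couldn't say whether their CAR is still on the surface.

I'm thinking about what connects the two signals. With an IRES, GFP shares the transcript but is made as a separate cytoplasmic protein, with a half-life of roughly a day. That makes it a reasonable marker of transduction. For it to answer your question, though, losing surface CAR would have to reduce GFP too. A multivalent antigen such as CD19-streptavidin can crosslink the receptor and drive its internalisation and degradation, all after translation. Cells that had lost nearly all their surface CAR and cells that had kept it could both read 40%, equally bright.

So I'd keep GFP as the gate and stain intact cells for the receptor on ice. Labelled CD19 would be a poor choice, because antigen left over from 60 µg/ml could occupy the binding site and make masking look like loss. Many anti-idiotype antibodies have the same problem. Use an antibody to an extracellular tag, linker or hinge, and check that briefly loading cells with antigen on ice doesn't reduce its binding.

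Then compare surface CAR intensity within GFP-positive cells, with and without antigen, for each donor. I'd add samples at a few hours and at one day, since the receptor could fall and recover before day 3.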